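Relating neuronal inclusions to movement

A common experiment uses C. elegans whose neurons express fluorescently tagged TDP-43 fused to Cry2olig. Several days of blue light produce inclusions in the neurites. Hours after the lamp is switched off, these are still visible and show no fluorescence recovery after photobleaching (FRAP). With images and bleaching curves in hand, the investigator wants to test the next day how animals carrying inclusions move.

First measure how long the inclusions last. They can be immobile after six dark hours yet dissolve at around twelve, with fluorescence eventually becoming mainly nuclear again. Brief FRAP misses such slow loss, since a six-hour half-life removes only about 0.2% per minute.

Image at 0, 1, 6, 12, 16 and 24 hours of darkness, alongside Cry2olig-only controls. Use separate cohorts, because blue imaging light can restart clustering. Count inclusions along a fixed neurite length and calculate the remaining fraction:

R(t) = [N(t) − D(t)] / [N(0) − D(0)]

Here N and D are mean counts in illuminated and age-matched unilluminated animals. Confirm reversal by finding mainly nuclear signal in intact neurons.

Test movement while R is near one, and image siblings at assay time. Without a curve, begin at lights-off and finish within six hours. Include the same strain kept dark and illuminated Cry2olig-only animals, since both can move abnormally. Testing after overnight darkness is a recovery experiment, in which deficits may reflect earlier damage.

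The twelve-hour estimate is qualitative, comes from one low-expression model, and has mixed support elsewhere, so check your own strain.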